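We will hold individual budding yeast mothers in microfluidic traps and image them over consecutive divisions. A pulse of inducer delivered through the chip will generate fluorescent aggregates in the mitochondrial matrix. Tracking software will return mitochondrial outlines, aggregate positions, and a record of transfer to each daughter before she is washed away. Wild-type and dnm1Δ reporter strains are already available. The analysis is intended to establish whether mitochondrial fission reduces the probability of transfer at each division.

The primary contrast will be wild type against a newly built dnm1Δ fzo1Δ strain, verified as tubular. We will compare clustering rates and transfer probabilities at matched starting aggregate counts. The single mutant will serve only as a morphology reference, since its nets concentrate aggregates and can conceal or invert the defect however many divisions we record. A secondary contrast with dnm1Δ mgm1Δ, presumed to have a discontinuous matrix, will probe residual clustering. Slower clustering with more transfer will be attributed to lost remodeling, because fusion is also absent.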